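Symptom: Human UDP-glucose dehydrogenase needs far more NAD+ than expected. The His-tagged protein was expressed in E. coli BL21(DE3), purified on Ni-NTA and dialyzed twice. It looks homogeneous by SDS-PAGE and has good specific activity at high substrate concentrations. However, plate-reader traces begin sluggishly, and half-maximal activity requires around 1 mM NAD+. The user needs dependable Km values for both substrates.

Most people first make fresh NAD+, warm the reagents and add a gel filtration step. These measures leave the likely cause in place. Enzyme grown in E. coli holds UDP-4-keto-xylose, a host metabolite that favors its inactive form and withstands sizing, dialysis and 1 M salt. The result is a slow start and high apparent Km values, despite a good gel and nearly normal top speed.

**Confirm the cause.**

1. Take a spectrum of imidazole-free protein at about 7 mg/mL.
2. Boil that sample for one minute, cool it, spin it and scan the liquid.
3. Normalize to 1 cm. Divide the liquid's A262 by 9,820 for molar nucleotide, and divide the A280 lost on boiling by 50,600 for molar subunits. Untreated preparations can have most sites filled.

**Fix the preparation.**

1. Load the affinity column, and use 50 mM Na/K phosphate, pH 7.8, as the base buffer.
2. Wash successively with base buffer plus 300 mM NaCl and 5 mM imidazole, plus 1 M NaCl, and plus 10% glycerol, reaching baseline each time.
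3. **Apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the nucleotide peak at 260 nm is over.** This is the step that removes the inhibitor. Twenty column volumes is a starting estimate. Do not add glycerol, which binds borate and drops the pH.
4. Check the wash fractions for protein. The procedure is established for cobalt and is only expected to transfer to Ni-NTA.
5. Elute in base buffer with 300 mM imidazole, then dialyze.

**Verify the fix.** Repeat the boiling test, and wash longer unless nucleotide per subunit is close to zero. Assay 100 nM enzyme with 400 µM UDP-glucose and 5 mM NAD+ at pH 7.5 and 25 °C, preferably by stopped flow at 340 nm. The lag should be absent, and should return after a five-minute preincubation with 1 µM UDP-xylose.

Then remeasure both Km values. Expect roughly 10 µM for UDP-glucose and 0.1 mM for NAD+, with slight negative cooperativity for NAD+.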